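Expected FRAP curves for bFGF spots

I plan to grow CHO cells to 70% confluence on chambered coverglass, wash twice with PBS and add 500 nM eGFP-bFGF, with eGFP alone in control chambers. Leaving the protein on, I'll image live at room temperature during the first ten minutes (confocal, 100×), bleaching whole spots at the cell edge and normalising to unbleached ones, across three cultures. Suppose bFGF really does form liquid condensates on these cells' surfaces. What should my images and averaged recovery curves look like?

CHO cells carry heparan sulfate proteoglycans, which bind bFGF and concentrate it at the surface. PBS washes leave these in place, and at 500 nM binding should be quick enough for condensates to appear within minutes.

Bleaching a whole spot leaves no fluorescent molecules inside to redistribute, so recovery depends on exchange with the surroundings. Because you leave the protein on, there is a large unbleached supply in solution and on the neighbouring membrane. A liquid condensate should draw on that supply, and the recovery rate will mainly reflect exchange rather than internal viscosity.

Could the spots have been taken into endosomes, which would be cut off from that supply and stay dark? That would require much of the bound protein to be internalised before you bleach. Uptake is slow at room temperature and you finish within ten minutes, so spots at the edge should be overwhelmingly on the surface, and an occasional vesicle would barely move the average.

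Your images should therefore show bright, roughly round spots along the cell outline, over fainter membrane staining and a diffuse background of free protein. Some spots may grow or merge. The eGFP chambers should show even fluorescence around dark cells, with no surface spots.

The averaged curves should start at 1, drop sharply at the bleach, then rise quickly at first and level off as the spots reappear in place. As a rough estimate, expect a half-time of seconds to tens of seconds, with substantial recovery over a minute or two. Normalising to unbleached spots will largely correct for imaging fade and continued binding. The plateau will probably sit below 1, since some bFGF stays tightly bound, and all three cultures should give a similar shape.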